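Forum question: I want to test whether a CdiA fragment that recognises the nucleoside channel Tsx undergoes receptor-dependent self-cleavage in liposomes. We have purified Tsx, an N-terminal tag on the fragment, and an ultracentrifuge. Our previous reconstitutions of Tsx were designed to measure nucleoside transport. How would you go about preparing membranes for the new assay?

Best answer: Your experience concerns the protein's everyday function, and you now want it to act as a receptor. A membrane can be adequate for the first role while obstructing the second, since the visiting protein may have lipid requirements of its own. Transport shows that Tsx is folded and open, but says nothing about whether CdiA can enter the bilayer beside it. A negative result could therefore make you dismiss a real receptor interaction.

For Tsx this is only a suspicion. It comes from the BamA-binding CdiA fragment, which appears to insert itself after docking. E. coli polar extract supports BamA's folding activity but no detectable CdiA cleavage. Only saturated C10–C14 phosphatidylcholines are known to work, and DMPC does best, with over 70% cleaved against about a tenth without receptor.

Start with DMPC at roughly 600 lipids per protein, and sample over four hours at a steady 25 °C. Then compare shorter and longer saturated PCs, an unsaturated PC, another headgroup and your transport lipid. Make every composition with and without Tsx, because neither the ranking nor the low background is guaranteed for your pair. Choose whichever gives the clearest receptor-dependent increase in the fraction cleaved.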